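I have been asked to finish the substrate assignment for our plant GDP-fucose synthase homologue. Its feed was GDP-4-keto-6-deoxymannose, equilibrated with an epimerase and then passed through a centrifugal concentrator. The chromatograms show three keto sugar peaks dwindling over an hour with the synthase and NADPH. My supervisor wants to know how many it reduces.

Answering "three" could mistake one substrate for several. Any epimerase that got through the concentrator would refill the consumed isomer from its neighbours. I will spike filtrate with fresh starting sugar, leave out the synthase, and follow epimerisation for an hour, since the equilibrated mixture alone would reveal nothing. Then I will identify the early products and trace each to its precursor in reactions shown to lack epimerisation, remembering that this synthase may itself epimerise. For now, I can claim at most that something in the mixture is accepted.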